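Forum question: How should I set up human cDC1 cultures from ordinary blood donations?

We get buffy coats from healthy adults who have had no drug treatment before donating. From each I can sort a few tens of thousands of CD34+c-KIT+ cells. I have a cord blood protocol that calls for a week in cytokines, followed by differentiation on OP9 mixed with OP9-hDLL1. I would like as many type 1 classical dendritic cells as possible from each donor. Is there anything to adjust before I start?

Best answer: Change the feeders and drop the cytokine week. Non-mobilized progenitors can fail to expand without stroma, and they can grow poorly on OP9 lines alone. Human bone marrow mesenchymal stromal cells (MSCs) probably provide the missing growth support, while OP9-hDLL1 delivers the Notch signal.

Irradiate MSCs at 16 Gy and OP9-hDLL1 at 30 Gy. Seed 2,250 and 750, respectively, per round-bottom 96-well in IMDM with 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol. Next day, rinse gently and add 1,000 freshly sorted CD3−CD19−CD34+c-KIT+ cells. Include FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL). Change half the medium, with cytokines, every six to seven days, and harvest on days 14–21.

Expect around 100-fold expansion, roughly ten times what OP9/OP9-hDLL1 gives, with a larger cDC1-like share. Gate on CLEC9A and XCR1, since monocytic cells here also carry CD141.

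Results differ between labs, and serum-free OP9 cultures can also work, so split your first donor across both feeder mixes and count the gated cells.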